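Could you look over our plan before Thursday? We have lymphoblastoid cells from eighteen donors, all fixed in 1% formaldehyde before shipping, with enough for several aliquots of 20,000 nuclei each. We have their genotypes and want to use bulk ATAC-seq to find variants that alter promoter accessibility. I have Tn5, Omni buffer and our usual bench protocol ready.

Make one change: tagment for 30 minutes at 55 °C. The customary 37 °C suits native nuclei, which lose transcription start site enrichment when heated further. Fixed nuclei like yours instead gain roughly half again, and that is the signal your question depends on. You will pay with extra mitochondrial reads and a little enhancer coverage, so allow for about half your reads being mitochondrial. Support for this is still limited, so check enrichment at both temperatures on spare aliquots, then process all eighteen donors identically.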